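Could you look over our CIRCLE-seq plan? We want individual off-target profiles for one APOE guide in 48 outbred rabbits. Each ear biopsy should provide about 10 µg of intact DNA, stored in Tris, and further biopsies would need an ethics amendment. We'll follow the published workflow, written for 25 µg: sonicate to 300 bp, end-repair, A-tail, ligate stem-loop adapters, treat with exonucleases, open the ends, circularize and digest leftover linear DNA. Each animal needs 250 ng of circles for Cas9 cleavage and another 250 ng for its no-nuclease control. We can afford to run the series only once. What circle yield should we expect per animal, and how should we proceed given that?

We need 500 ng of circles from 10 µg of DNA, so our overall yield must reach 5%, with nothing spare for quantification. Let's see whether that is plausible.

We lose material at every bead cleanup, and five or six cleanups at perhaps 70 to 80% recovery leave roughly a fifth. Only fragments with hairpins on both ends survive the first exonuclease treatment, which might be a third to a half of them. Then only a fraction of the opened molecules circularize, say 10 to 30%, and we digest the rest. Multiplying gives about 1 to 3%, or 100 to 300 ng per animal. Those efficiencies are guesses, but a workflow that asks for 25 µg to feed reactions of a few hundred nanograms is consistent with losses on that scale.

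Intact DNA in Tris removes worries about degradation or EDTA carryover, but it does not remove these losses. Lower concentration favours intramolecular ligation, although that step is already run dilute, so we cannot count on a rescue there. Could we simply put fewer circles into cleavage? We would sample fewer molecules and lose weak sites unevenly, which could look like differences between rabbits. Pooling animals would erase the individual profiles, and even a shared control would leave many animals short of 250 ng.

So there is a substantial risk that the plan as written consumes all 48 samples without providing both reactions, and we should hold the biopsy DNA back. We first run a few 10 µg preparations of comparable rabbit DNA from commercial or surplus tissue, measuring the circles fluorometrically after the final digestion. We release the series only when a workflow reproducibly clears 500 ng with some margin. If the pilot falls short, as seems likely, that means moving to a more economical method, such as tagmentation-based circularization, and holding it to the same threshold.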